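The logrank test is meant to tell whether two groups differ in survival, which it does by accumulating differences across all ages. In nematodes at 25°C, diet chiefly affects young adults, and survival curves later meet or cross. Late deaths can then wash out a real early benefit.

A bulk assay for the signalling protein Rho is meant to reveal whether a regulator restrains it. In blood vessel cells, DLC1 can do so at the lower membrane, yet the assay misses this because it collects active Rho from everywhere. Each method reports a grand total, in which one part's behavior is diluted or undone by the rest.

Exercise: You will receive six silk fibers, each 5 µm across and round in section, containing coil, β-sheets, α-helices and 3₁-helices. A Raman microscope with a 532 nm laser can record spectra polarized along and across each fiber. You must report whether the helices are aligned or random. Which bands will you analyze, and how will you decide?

Solution: The obvious choice, helical amide I at 1658 cm⁻¹, is another grand total. Its two helix types correspond to early and late deaths, or to the pools of Rho. With P = (I∥ − I⊥)/(I∥ + I⊥), calculations give +0.71 for axial α-helices and −0.73 for axial 3₁-helices. An aligned mixture can therefore probably pass for random, though the evidence rests on one silk.

Unlike ages or cell regions, these contributions cannot be inspected separately, so add bands that weight them differently. Fit both spectra jointly over 1150–1750 cm⁻¹, using about six amide III components, and obtain P at 1658, 1266, 1241 and 1416 cm⁻¹. Estimate uncertainty from replicates and about 15 perturbed refits. If amide I is flat but 1266 and 1416 are clearly polarized, report oriented helices. Never decide from 1241 alone, which β-sheets share. Reserve "consistent with random" for fibers in which all four bands lie reliably near zero.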